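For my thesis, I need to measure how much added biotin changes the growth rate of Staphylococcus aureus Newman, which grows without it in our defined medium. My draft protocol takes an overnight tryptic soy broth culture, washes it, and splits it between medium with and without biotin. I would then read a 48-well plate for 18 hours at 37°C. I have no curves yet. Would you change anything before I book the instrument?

Change the temperature to 30°C first. When cells can make biotin, supplying it may give no detectable advantage at their 37°C optimum, yet raise growth rate by around half at 30°C. Your draft could therefore miss the effect entirely. Not every laboratory sees this, so check it in Newman with independent repeats, ideally including runs at 37°C and a higher temperature.

Extend the booking to about 40 hours. You can refine that with time = lag + doubling time × log2(target OD/starting OD), using the slower culture's values.

Deplete the medium with streptavidin if it might contain traces of biotin, and start the washed cells at OD600 0.0001. Compare zero with 4 nM biotin in 500 µL wells, shaking and reading every 15 minutes. If you can, include a synthesis mutant, which should grow only with the supplement.

For each curve, fit ln(blank-corrected OD) against time across exponential growth. The slope is the growth rate, and ln2/slope is the doubling time. Give the medium and temperature beside every value in your thesis.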